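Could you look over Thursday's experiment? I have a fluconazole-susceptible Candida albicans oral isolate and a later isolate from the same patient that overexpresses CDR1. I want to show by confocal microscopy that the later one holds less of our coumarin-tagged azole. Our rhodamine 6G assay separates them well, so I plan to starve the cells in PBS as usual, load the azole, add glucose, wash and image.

Load the azole in growing cultures. In PBS, even with glucose, both isolates can stay dark and look resistant. Dilute overnight cultures 1:50 into YPAD, shake for two hours at 30 °C, then add 1 µM probe directly for two hours. Save PBS for washing and mounting. Darkness in the later isolate means something only if the susceptible one labels in the same run. Also take a time course and compare before any sharp late rise, because the probe is an active drug and can increase its own uptake, probably by damaging membranes.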